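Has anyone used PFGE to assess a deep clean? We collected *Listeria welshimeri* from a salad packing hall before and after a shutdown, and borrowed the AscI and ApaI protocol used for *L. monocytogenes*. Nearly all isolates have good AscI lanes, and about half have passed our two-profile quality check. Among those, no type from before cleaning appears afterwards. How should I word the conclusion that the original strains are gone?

Hold that conclusion until you have examined the other half. In the related *L. innocua*, ApaI failure can affect whole clones, including dominant residents. Your quality check would erase such a survivor from both sampling periods. I do not know whether *L. welshimeri* behaves similarly, but you can find out.

Compare all good AscI lanes from before and after cleaning, using Dice, UPGMA and 1.5% tolerance. Mark the ApaI failures on the tree along with their run dates. If they gather in particular types across different runs, suspect a strain trait.

Give each one a second try from a newly made plug, with a proven ApaI-digestible strain alongside. Provided that strain cuts and AscI cuts the new plug, another failure is a typing result. Keep the isolate as, for example, "AscI type 3, ApaI non-typeable", and never use that label for untested isolates.

Now look again for types spanning the shutdown. Report any single-enzyme matches as provisional and sequence representatives from both periods. A confirmed match could mean either survival or reintroduction.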